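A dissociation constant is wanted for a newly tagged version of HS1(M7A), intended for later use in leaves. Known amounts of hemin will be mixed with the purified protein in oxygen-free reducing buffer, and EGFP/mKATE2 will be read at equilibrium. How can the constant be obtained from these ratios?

Surfactant-free hemin goes undetected by HS1(M7A) in Nicotiana benthamiana discs, though labs' results vary and tissue needs checking. Here there are no cells and redox is controlled, so ordinary titration applies.

Binding quenches only EGFP, making the ratio a weighted average: R = (1 − f)Rfree + fRbound, where f is the occupied fraction. Hence f = (Rfree − R)/(Rfree − Rbound).

With total heme H and sensor P, unbound heme is H − fP. One-site binding then gives f = (H − fP)/(Kd + H − fP).

Measure Rfree without hemin and Rbound at saturation, then fit Kd.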